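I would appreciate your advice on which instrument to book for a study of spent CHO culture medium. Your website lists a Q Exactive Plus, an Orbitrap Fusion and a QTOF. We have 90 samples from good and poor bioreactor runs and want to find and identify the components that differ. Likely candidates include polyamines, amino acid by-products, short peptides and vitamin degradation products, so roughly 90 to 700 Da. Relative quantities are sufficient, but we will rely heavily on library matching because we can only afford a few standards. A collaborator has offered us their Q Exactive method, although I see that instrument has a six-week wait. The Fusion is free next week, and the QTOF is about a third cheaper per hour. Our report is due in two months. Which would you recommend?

I would book the Fusion next week. Identification will take longer than acquisition, and waiting for the Q Exactive would leave you only two weeks for it. The Fusion's HCD spectra also match well against Orbitrap libraries such as mzCloud. The QTOF is a sound alternative if the saving would buy important standards, provided it is available soon.

Ask for your collaborator's method anyway, since the chromatography should transfer, although the MS settings will need checking. I would use HILIC in both polarities, adding reversed phase for peptides and vitamin products if the budget allows. Polyamines often tail badly on HILIC and may need a separate derivatized assay.

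Start with full scans at 120,000 resolution over m/z 70 to 800. Collect Orbitrap MS/MS on pooled samples at 15,000 to 30,000, with stepped HCD around 20, 40 and 60, using repeat injections with exclusion lists to reach weaker features. Check a few fragile metabolites first, as they can break up during ion transfer or isolation.

Begin MS/MS scans near m/z 85, since the Fusion can lose fragments above roughly five times the first mass, weakening library matches. This may not hold on every Fusion, so compare first masses on a light and a heavy standard. If needed, add pooled injections starting at 50 for small amines and 140 for your largest compounds.

Precipitate the medium with four volumes of cold acetonitrile/methanol and test a few dilutions. Randomize the run order, inject a pooled QC every eight to ten samples, and include blanks and unused medium. At 20 minutes per injection, allow about four days per column for both polarities.

Compare matched culture days where possible, since cell density and viability can explain many differences. Save your standards budget until you have a shortlist, and reserve a follow-up day around week five to confirm those hits. The remaining library matches should be reported as putative.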